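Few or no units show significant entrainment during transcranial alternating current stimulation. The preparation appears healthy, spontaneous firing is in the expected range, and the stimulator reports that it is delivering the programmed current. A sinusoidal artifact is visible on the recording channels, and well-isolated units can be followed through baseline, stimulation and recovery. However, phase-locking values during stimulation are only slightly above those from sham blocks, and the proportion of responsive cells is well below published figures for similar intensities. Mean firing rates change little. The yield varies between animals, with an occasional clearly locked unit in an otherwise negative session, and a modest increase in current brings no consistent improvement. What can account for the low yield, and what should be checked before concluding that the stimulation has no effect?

The likeliest cause is too weak a field at the neurons, since equal currents produce very different fields across preparations. In order, I would check:

1. Shunting or placement. Scalp, saline and leaking gel divert current even when the stimulator reads correctly. Measure the voltage gradient near the units, ideally along several axes, aiming for at least 1 V/m. If it is low, dry the skull, mount electrodes directly on it and reposition the return.
2. Orientation. Cells respond best to fields along their somatodendritic axis, which could explain the occasional locked unit. Try another montage.
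3. Statistical power. A PLV of 0.05 needs about 1,200 spikes just to reach Rayleigh significance. Record longer and compare stimulation with sham using pairwise phase consistency.
4. Brain state. Strong endogenous rhythms compete with weak stimulation, so stabilize anesthetic depth and try other frequencies.
5. Artifact. Check for clipping and phase-dependent spike shapes, including in the locked units.
6. Histogram shape. In or downstream of folded tissue such as the cerebellum, cells can fire at two phases half a cycle apart, which cancel in the PLV. Inspect the phase histograms, and if you see two peaks that artifact cannot explain, retest with the phases doubled to align them.

The field measurement separates these fastest, after confirming current across a series resistor. Then run a positive control at several times the present intensity, within electrode and amplifier limits. Unchanged mean rates are normal, as weak fields mainly shift timing.

If results stay negative, report the measured field and a confidence interval on the effect. Published yields may also include peripheral nerve effects.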